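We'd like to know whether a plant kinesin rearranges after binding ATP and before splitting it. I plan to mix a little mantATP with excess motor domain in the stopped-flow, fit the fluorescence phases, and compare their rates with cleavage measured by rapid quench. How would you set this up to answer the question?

Test any slow phase with mantATPγS, verifying negligible hydrolysis during the trace. Matching the quench rate cannot establish order, because fast cleavage inherits a slow preceding step's rate.

If cleavage occurs without a slow phase, measure mantADP's Kd, estimate bound product as [E]/([E] + Kd) using the mixed motor concentration, and try another hydrolyzable analog whose product stays bound. Labels can miss phases in helicases on single-stranded DNA, and your kinesin needs its own check.

Claim a step before cleavage only if its phase survives suppressing hydrolysis. Otherwise, report the question as unresolved.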